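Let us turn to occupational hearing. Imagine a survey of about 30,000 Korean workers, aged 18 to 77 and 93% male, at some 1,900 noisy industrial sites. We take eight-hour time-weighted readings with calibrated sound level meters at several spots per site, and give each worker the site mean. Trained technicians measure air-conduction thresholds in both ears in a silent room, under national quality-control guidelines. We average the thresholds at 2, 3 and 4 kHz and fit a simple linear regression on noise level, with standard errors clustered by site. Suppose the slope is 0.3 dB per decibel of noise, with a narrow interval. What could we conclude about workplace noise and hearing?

The slope amounts to 3 dB of hearing threshold between sites differing by 10 dB, so the question is what else could produce a gap that small. At 2 to 4 kHz, thresholds worsen by roughly 0.5 to 1 dB per year in middle age. Workers at the louder sites would need to be only three to six years older to explain the whole slope. Such differences between industries are quite plausible in a workforce aged 18 to 77, and younger staff at loud sites would instead conceal damage. Sex matters less: a male disadvantage of roughly 5 to 10 dB, with a ten-point difference in the percentage of men, contributes only 0.5 to 1 dB. Clustering the standard errors removes neither bias.

Current site noise is also different from accumulated dose. Damage at these frequencies develops fastest over roughly the first 10 to 15 years and then slows, while ageing continues, yet the model treats recruits and veterans alike. Assigning a site mean need not itself bias a linear slope, but hearing protectors can remove roughly 10 to 20 dB. Greater use at louder sites could therefore erase much of the nominal exposure contrast.

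Test timing could act in the opposite direction. Temporary threshold shifts of several decibels take hours to resolve, so testing during or just after a shift could add an effect comparable to the observed one, however quiet the room.

The supportable conclusion is that workers at sites 10 dB louder have thresholds about 3 dB worse on average. Noise does damage hearing, but this slope does not measure that damage, because age alone could account for it or mask a larger effect. The regression should be refitted with a flexible age term, sex, exposure duration and protector use, preferably using audiograms taken after at least 14 hours of quiet.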